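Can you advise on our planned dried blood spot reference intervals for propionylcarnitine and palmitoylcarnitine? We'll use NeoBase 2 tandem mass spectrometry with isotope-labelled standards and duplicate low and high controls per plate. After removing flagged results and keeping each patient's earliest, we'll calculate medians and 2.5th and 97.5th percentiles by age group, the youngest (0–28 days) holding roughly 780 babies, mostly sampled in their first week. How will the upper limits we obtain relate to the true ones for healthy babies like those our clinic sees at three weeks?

Your upper limits will be too high for healthy three-week-olds for both analytes, probably most markedly for palmitoylcarnitine.

Both are high in the first days of life, during the metabolic transition after birth, and fall substantially over the following weeks. As rough figures, typical palmitoylcarnitine drops from around 3 µmol/L to around 1, and propionylcarnitine from around 2 µmol/L towards 1.

Pooling days 0–28 would be harmless if that change were small beside the variation between babies, or if most of your samples came from around three weeks. Neither applies here. First-week babies dominate the group and will supply nearly all of the twenty or so highest results that set its 97.5th percentile. You will effectively have a first-week limit, and a three-week-old with a raised value for age could fall beneath it. That could obscure a milder propionate or cobalamin disorder, or CPT II deficiency. Your standards and controls support accurate measurement, but cannot correct the age mismatch.

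Plot the results against age in days and split the group, for example into 0–7, 8–14 and 15–28 days, or fit centiles continuously with age. Aim for at least 120 babies per partition, which may mean collecting more late neonatal samples. Until then, label the pooled interval as mainly reflecting the first week, and assess your clinic's babies against a verified age-matched interval, alongside ratios such as C3/C2 and (C16+C18:1)/C2.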